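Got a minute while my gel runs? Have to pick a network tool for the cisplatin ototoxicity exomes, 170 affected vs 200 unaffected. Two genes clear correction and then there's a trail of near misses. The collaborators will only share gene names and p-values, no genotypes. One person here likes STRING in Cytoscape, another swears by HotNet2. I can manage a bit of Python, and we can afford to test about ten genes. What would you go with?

I'd go with HotNet2 on a short ranked list. It needs only gene scores and a network, picks out the connected genes among your near misses, and is manageable with a little Python. A standard STRING query ignores your p-values, so keep Cytoscape for viewing the results.

1. Ask for p-values for every tested gene, so you can calculate FDR. Confirm they adjusted for ancestry, age and cisplatin dose, and check a QQ plot.
2. Assuming these are rare-variant tests, start with network genes at FDR below 0.5, or the top 20 if fewer pass, as is likely. A strict cutoff loses your near misses, while padding to 50 or 100 can make most reported genes false positives.
3. Use -log10 p as their score, zero for the rest, and STRING edges at 0.7 confidence or above, ideally without text mining, which favors famous genes.
4. Run the bundled example, then your data with 1,000 degree-matched score permutations. Note which genes persist across all four edge thresholds (delta). Repeat on a second network, such as BioGRID.
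5. Spend your ten slots on the two hits, about six near misses supported by both networks, and the two best remaining p-values, since networks miss poorly studied genes. Check cochlear expression in gEAR first.

If they'll only send a shortlist, the top 20 network genes will do. With fewer, STRING in Cytoscape is the sensible choice, treated as exploratory. If no module is significant, choose by p-value and cochlear expression.

Before ordering reagents, ask the collaborators to confirm that no finalist rests on one or two doubtful calls. They can do that without sharing genotypes.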